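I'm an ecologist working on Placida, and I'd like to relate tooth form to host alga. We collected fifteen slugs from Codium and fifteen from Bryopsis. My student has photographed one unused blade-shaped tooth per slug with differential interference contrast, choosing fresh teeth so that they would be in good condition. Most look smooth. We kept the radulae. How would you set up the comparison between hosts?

I would rescore the animals before comparing hosts. Your optics may miss fine denticles, and nobody has established that an unused tooth represents its radula. In the related Elysia, smooth and denticulate teeth can occur together, with denticles on a discarded position in the descending limb despite a smooth active tooth. The evidence is slim and may not extend to Placida, so let your own material settle that.

Remount the radulae side-on for SEM. Above all, inspect the length of every visible, completed blade in both limbs, including the oldest. Give each a number counted from the active tooth, note damage, and call it denticulate or smooth, confirming smoothness from a second angle. Leave covered, fouled or broken edges unscored.

For each slug and limb, divide the denticulate count by the scorable count. Compare hosts using those proportions, with slugs as your replicates, and report how many animals show both states. If some do, illustrate them by tooth position, and don't use edge type alone to argue that the two hosts support different species.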